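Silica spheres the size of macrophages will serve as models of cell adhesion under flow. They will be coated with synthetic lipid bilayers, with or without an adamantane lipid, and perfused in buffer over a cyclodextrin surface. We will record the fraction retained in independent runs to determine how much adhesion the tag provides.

Adamantane can increase adhesion both by binding cyclodextrin and by activating living macrophages. In RAW 264.7 cells, Ac4ManNAda (400 µM, 48 hours) raises CD11b, with CD86 and F-actin reaching roughly lipopolysaccharide levels and no nitric oxide response. Soluble adamantanes, unlike ManNAc, partly share this effect, so live-cell work requires tag-only and sugar-only controls.

Our spheres contain nothing that can be activated, so the direct comparison is valid. We will subtract untagged from tagged retention at matched flow rate and sphere concentration, then report the mean difference across runs with its confidence interval.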